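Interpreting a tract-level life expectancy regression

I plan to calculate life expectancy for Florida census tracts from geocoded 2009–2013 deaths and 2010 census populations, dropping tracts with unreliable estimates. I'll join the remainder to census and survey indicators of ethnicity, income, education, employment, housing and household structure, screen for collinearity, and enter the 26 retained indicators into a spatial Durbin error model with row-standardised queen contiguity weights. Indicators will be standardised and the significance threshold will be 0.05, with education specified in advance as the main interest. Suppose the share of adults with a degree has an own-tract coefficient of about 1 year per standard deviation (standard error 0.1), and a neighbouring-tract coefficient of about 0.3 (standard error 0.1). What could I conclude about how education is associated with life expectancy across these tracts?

A resident's day crosses tract boundaries, through shared shops, clinics, roads and air, so adjacent tracts will resemble each other in unmeasured ways. That could overstate significance, but your model addresses it directly, with neighbouring indicators and a spatially correlated error term. Any remaining dependence would have to make the true standard error about five times larger to unsettle the own-tract result, which is implausible. The neighbour result needs only about a 1.5-fold increase, so it is less secure, although nothing here suggests such a failure. Moran's I on the filtered residuals is a suitable check.

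Residents also move before they are counted. A healthy graduate may retire into one tract, then become frail and die as a nursing home resident in another. Such moves can shift individual tracts considerably, but care-home moves are unlikely to generate a gradient this clear across thousands. Selective settlement may contribute to the association, which limits causal interpretation without making the association false.

You can conclude that, among the retained tracts and holding the other indicators constant, a one standard deviation higher degree share is associated with about one year longer life expectancy (95% interval roughly 0.8 to 1.2). A one standard deviation higher average across neighbouring tracts is associated with a further 0.3 years (roughly 0.1 to 0.5). In this model those coefficients are directly the own-tract and local spillover terms, so both together correspond to about 1.3 years. These are associations between places, and do not measure what earning a degree does for an individual.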